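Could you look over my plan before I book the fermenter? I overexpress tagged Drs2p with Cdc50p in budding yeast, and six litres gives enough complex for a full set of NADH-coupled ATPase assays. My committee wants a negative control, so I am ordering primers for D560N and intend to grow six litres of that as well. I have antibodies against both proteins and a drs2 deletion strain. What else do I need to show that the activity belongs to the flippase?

Order primers for E342Q as well, and make that your main control. Changing the phosphorylated aspartate in Drs2p severely reduces expression of both Drs2p and Cdc50p, so six litres of D560N will probably leave you far short. Contaminants that travel with the complex would be depleted along with it, making any loss of activity ambiguous. E342Q disables dephosphorylation by the actuator domain, keeps Cdc50p and purifies as well as wild type. It should still accept phosphate, so save D560N for work requiring no phosphoenzyme.

Then proceed in this order.

1. Grow small cultures of all three strains together. Blot equal amounts of total membrane protein with both antibodies. If both subunits are already faint, adjusting the purification will not bring them back.

2. Purify on a pilot scale. Run eluates representing equal culture volumes next to serial dilutions of wild type. Loading matched amounts of Drs2p would conceal a shortage.

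3. Calculate r as mutant complex per litre divided by wild-type complex per litre. You will need 6/r litres. If the fermenter cannot supply that, drop that mutant. The evidence for the D560N shortfall is only qualitative, so you need your own number. Weaker binding to Cdc50p may contribute, but the cause is unproven.

4. Assay each preparation with and without phosphatidylinositol-4-phosphate, keeping phosphatidylserine in both reactions. Take the difference as flippase activity, since the background can come from a contaminant even when the gel looks clean.

5. Compare backgrounds per volume of identically prepared eluate. Concentrating a scarce mutant to match wild type could raise its background by roughly 1/r.

6. Confirm that the mutant fails to rescue the cold-sensitive growth of your deletion strain, while wild type succeeds.

Accept the control when it also has normal amounts of both subunits, a comparable background and no lipid stimulation.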